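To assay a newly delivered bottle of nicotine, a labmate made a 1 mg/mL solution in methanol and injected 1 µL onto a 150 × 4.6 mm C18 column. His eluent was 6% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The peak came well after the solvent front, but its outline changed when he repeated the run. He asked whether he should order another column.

Swapping the column is the natural first move, because one microliter seems too little to matter. It would leave the likeliest cause in place. With so little hexafluorophosphate holding nicotine on the column, even this tiny methanolic plug can make peak shape erratic despite good retention. He should increase the salt to around 20 mM and dissolve the nicotine in eluent. Halving the injection to 0.5 µL is the fallback if neither change is allowed. About six overlaid repeats at full concentration will show whether the shape has settled on his system.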